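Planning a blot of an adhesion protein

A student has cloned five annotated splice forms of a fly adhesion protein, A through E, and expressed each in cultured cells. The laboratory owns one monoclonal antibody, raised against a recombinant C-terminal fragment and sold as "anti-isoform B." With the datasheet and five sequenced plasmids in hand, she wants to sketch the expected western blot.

The sketch should come from the protein sequences, since the product name may predict too few bands. Translate all five inserts and merge identical products, because transcripts differing only in untranslated regions still receive separate protein names. Then align each distinct product with the whole fragment used for immunization. Any form containing that fragment should react, whatever its letter. A form sharing only the beginning of B's tail may also react, and remains a possible positive until tested. Forms with no overlap should give blank lanes.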